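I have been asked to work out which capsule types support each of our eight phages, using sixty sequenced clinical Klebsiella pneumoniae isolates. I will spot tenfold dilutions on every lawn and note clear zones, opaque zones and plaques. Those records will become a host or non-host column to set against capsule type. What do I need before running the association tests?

Normally I would equate hosts with plaques, but that could mislabel isolates and distort the associations. Some clinical K. pneumoniae showing only opaque zones raise phage titres in broth, though most don't.

I'll therefore infect each zone-only pair in LB at 0.1 phage per cell, shake for 24 hours at 37 °C, remove cells and titrate on the propagation strain. Cell-free, isolate-only and propagation-strain controls go alongside. Whether a rise represents the bulk stock, a variant or a prophage is unsettled, so I'll give reproducible rises over input their own category and run the associations with and without them.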